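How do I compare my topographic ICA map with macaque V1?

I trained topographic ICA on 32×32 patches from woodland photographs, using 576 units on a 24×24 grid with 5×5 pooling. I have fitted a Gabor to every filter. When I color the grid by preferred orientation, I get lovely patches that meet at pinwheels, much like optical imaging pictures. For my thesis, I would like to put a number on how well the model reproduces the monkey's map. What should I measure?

Most people would start by counting pinwheels and measuring domain spacing on the grid, but that overstates the resemblance. Macaque V1 is smoothly retinotopic, so its domains should have counterparts in the visual field. Your grid is arranged by energy correlations and is only locally retinotopic. Two distant clusters can look at the same pixels with orthogonal preferences, so the domains may disappear in visual space. That is where you need to test them.

1. Drop units whose Gabor fit has a mean absolute error above 12.5% of the filter's range. Expect to lose under 5%.
2. Draw each remaining unit at its fitted (x, y) center in the patch, with a cyclic color for orientation modulo 180°. Do not smooth. This figure decides the question, and the grid goes beside it for comparison.
3. Divide the units into K equal orientation ranges, for K = 4, 5 and 6.
4. For each class of M units, count centers in B equal spatial bins, with B near M.
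5. Calculate the divergence from a regular lattice, D = Σ p log(pB), where p is a bin's share of the centers. Empty bins add zero.
6. Find its percentile among 10,000 sets of M uniformly random points in the same region.

An ordinary D means no detectable domains, and one in the lowest 5% means a more even spread than chance. Both count against a macaque-like map. A high D is inconclusive because the centers may be bunched regardless of orientation, so also shuffle orientations among the fixed centers. Confirm, too, that you can detect synthetic domains with your unit count, field size and realistic receptive-field scatter.

Expect a salt-and-pepper result, although that expectation rests on one image database and needs checking on your photographs. Return to pinwheels and spacing only if domains survive in visual space.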